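An enzymologist naturally assumes that extra iron can only help an iron-dependent enzyme. Yet when the product contains a fragile oxygen–oxygen bond, the supplement can replace it with an isomer of the same mass, probably because free iron breaks that bond. The enzyme then gets credited with the wrong reaction.

An ingredient supplied for one job, you see, is free to do another. Now take a synthetic problem.

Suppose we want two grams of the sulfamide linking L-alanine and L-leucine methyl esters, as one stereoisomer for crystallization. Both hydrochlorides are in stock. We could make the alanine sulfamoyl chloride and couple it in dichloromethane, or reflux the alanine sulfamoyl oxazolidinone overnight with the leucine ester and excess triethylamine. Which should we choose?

The second route leaves a reagent in surplus with molecules that have more than one responsive site, and given time and heat, it may reach them all. Triethylamine is our iron, and the α-hydrogens are our fragile bond. Losing and regaining one can invert its centre, so we would overestimate how much L,L compound we had. Unlike the enzymologist, we can't simply omit the additive, because the amine must be freed from its salt.

With aspartate and glutamate esters, even published oxazolidinone conditions can give diastereomers, probably in this way. The evidence is thin, and for our pair it is a suspicion, but I would take the chloride. Heat the alanine salt in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, for 24 hours at 60 °C, trapping the gases. Combine the isolated chloride with 1.1 equivalents of leucine salt on ice, add triethylamine last, and allow 30 minutes at room temperature. Then search the crude carbon spectrum for doubled signals.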